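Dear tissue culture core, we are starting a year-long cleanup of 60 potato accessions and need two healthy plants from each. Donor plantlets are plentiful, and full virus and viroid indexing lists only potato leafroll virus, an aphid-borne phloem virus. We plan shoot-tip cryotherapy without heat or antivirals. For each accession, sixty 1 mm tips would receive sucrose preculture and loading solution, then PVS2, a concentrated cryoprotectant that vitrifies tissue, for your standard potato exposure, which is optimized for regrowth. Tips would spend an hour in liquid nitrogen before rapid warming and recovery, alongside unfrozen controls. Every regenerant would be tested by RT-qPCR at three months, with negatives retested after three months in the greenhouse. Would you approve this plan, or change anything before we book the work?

Let's start with what the freezing has to kill. Cryotherapy works because small, densely cytoplasmic cells in the meristem and youngest primordia survive, while the more vacuolated cells below usually die. A 1 mm tip may well contain infected phloem, but that lies in the vulnerable region.

Could PVS2 protect that tissue too? It protects whatever it adequately dehydrates, and an exposure optimized for regrowth might preserve more cells than we would like. That would worry me with a virus or viroid that invades cells near the dome. Your indexing shows only leafroll, though, and the dome has no differentiated phloem. From general knowledge of potato, standard vitrification clears this virus well, so I see no reason to sacrifice regrowth or add heat.

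The sucrose, loading solution and PVS2 also impose osmotic stress, and accessions will differ in tolerance. Would sixty tips cover that? Suppose, pessimistically, that only a fifth regrow and half of those are clean. You would expect six healthy plants, with roughly a 99% chance of at least two if tips behave independently. A few difficult accessions could fall short, but donors are plentiful and there should be room to repeat them. Your unfrozen controls will help separate freezing injury from trouble earlier in the procedure.

The hour in nitrogen doesn't concern me, since essentially nothing changes once the tips are cold. What about the treatment merely lowering virus below detection? A tiny surviving focus could give a false negative in a young regenerant. However, three further months in the greenhouse give it new phloem and time to multiply, and you already retest then. Aphids could reinfect plants there, but excluding them is routine in housing clean stock.

Finally, 3,600 tips is substantial work, yet at four accessions a week the excision takes fifteen weeks, leaving time for six months of follow-up within the year.

I'm fairly confident this will deliver two healthy plants for the great majority of accessions on the first pass. I would approve it unchanged, so please book the work.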